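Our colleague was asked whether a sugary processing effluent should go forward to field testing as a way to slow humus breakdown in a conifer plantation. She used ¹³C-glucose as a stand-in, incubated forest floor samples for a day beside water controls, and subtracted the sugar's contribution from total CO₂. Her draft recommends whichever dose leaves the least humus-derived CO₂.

That ranking could favour a dose that accelerates breakdown. Sugar-fed microbes can respire less humus while degrading it for nitrogen, raising gross mineralisation severalfold. She should repeat the incubation with parallel ¹⁵NH₄Cl-labelled jars, measuring ammonium-N (M) and its atom% excess (E) at 0, 4 and 24 hours. Gross mineralisation is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ). Wherever this exceeds the control while native CO₂ falls, she should report decoupling and withhold the claim of slower breakdown. Soils may differ, and neither measurement demonstrates lasting carbon storage.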